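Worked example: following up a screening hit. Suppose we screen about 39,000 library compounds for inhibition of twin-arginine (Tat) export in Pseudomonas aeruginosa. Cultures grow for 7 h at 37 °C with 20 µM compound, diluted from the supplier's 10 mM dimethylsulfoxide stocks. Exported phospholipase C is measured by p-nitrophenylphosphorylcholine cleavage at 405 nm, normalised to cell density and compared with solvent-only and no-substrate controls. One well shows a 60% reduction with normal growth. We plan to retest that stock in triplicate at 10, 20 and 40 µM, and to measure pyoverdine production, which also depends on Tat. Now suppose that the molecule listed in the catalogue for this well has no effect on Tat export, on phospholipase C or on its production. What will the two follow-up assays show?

Both assays could still come out convincingly positive, because they test the contents of the stock, which need not match the catalogue entry.

If the listed molecule is inactive, the original reduction came either from a one-off error in that well or from something else in the stock. A one-off error, which is quite possible among 39,000 wells, will disappear on retesting, and pyoverdine should be normal. But an active synthetic impurity, breakdown product, metal residue or mislabelled compound will be delivered again every time. Even a 1% impurity reaches roughly 0.2 µM in the culture, enough for a potent inhibitor.

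In that case, the triplicates should agree, with about 60% inhibition at 20 µM and probably less at 10 µM and more at 40 µM, since the contaminant's dose rises with the nominal dose. If it blocks Tat, pyoverdine will fall too. If it acts only on phospholipase C, pyoverdine should stay normal. We could thus obtain reproducibility, dose dependence and agreement between two Tat readouts, and still credit the wrong molecule. Solvent-only and no-substrate controls would not expose the mistake.

Before assigning the activity to a structure, we should repeat both assays with independently synthesised or repurified material, verified by LC–MS and NMR, alongside the original stock. Here the pure compound would be inactive. If the old stock still worked, we would fractionate it to find the component responsible.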